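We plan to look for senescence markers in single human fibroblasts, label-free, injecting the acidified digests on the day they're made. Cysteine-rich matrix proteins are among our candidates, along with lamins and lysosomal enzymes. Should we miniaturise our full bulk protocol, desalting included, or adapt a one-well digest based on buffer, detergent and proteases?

The short route drops several steps at once, and they needn't be equally dispensable. Less handling saves material, but removing all protection lets reactive groups sit in forms that escape identification.

The bulk route risks losing much of a single cell during transfers and desalting. The bare one-well route can lose cysteine peptides, probably to disulfides and oxidation, which would weaken your evidence for matrix markers.

Take the one-well route, but retain reduction and discard only alkylation. Add fresh 1 mM dithiothreitol (DTT) to the mix, digest each cell in 1 µL for two hours at 50 °C, then promptly add 3 µL of 0.5% TFA. Cold acid should keep the thiols free until injection. Don't inherit fixed carbamidomethylation from your bulk search. As the evidence across labs is mixed, include size-matched cells without DTT in a pilot, and keep it if cysteine identifications improve while totals hold up.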